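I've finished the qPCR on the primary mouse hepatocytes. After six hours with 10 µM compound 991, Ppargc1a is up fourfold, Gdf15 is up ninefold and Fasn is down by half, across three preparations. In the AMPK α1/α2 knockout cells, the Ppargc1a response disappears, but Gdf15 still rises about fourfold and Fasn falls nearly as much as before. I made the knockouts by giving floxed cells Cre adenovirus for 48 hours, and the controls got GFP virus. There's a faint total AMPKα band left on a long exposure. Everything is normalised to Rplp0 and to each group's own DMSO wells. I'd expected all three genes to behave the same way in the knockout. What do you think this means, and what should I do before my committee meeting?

Ppargc1a induction looks AMPK-dependent, Gdf15 partly so, and Fasn repression largely independent. The catch is that faint band, so I'd consider three explanations in this order:

- Residual AMPK may be enough for the more sensitive genes. Protein can outlast deletion, and some cells escape infection. Blot phospho-ACC Ser79 and phospho-Raptor Ser792 after an hour of 991. If the knockouts still respond, wait 72 hours after Cre, or delete in vivo with AAV8-TBG-Cre if the cultures deteriorate.
- At 10 µM, 991 may cause off-target stress, to which Gdf15 is very sensitive. Some direct activators impair mitochondria at high doses, though 991 may differ. Measure Ddit3, Atf3 and Trib3, then try 0.3, 1, 3 and 10 µM in both groups. Responses appearing only after phospho-Raptor plateaus are suspect, especially if AMPK phospho-Thr172 is climbing.
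- Separate normalisation may hide shifted baselines. If knockout already doubles Gdf15, a fourfold rise reaches nearly the same final level as your controls.

Before the meeting, replot everything against GFP plus DMSO, showing each preparation. Check that Rplp0 Cts are steady, and test the genotype by treatment interaction on ΔCt values, matched by preparation. Then run the stress genes on your existing cDNA and do the phosphoblot. The dose response can be your proposed next step.

Present the AMPK dependence of Ppargc1a as your firm result, remembering that knockout removes both direct and stress-driven activation. Describe the other two as persisting after AMPK depletion. These genes have different regulators, so they needn't behave alike.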